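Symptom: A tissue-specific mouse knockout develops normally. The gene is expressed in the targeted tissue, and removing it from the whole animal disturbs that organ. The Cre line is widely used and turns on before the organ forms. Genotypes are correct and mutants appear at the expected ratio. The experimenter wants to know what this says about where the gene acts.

Possible cause: Enough cells retain the gene to conceal its role, especially if its product is secreted. Early expression of Cre does not ensure thorough excision.

Action: Assay the floxed exon in the target cells during the process under study, by sorting or in situ hybridization. A reporter only shows recombination at its own locus. Then cross in a different driver for the same tissue, with Cre-only controls. Do not reject one for starting later, since it may reveal a phenotype the first line missed. Examine the traits altered in the global knockout at several stages after the driver's onset, and record the fraction of embryos affected.

If the lines disagree, compare their efficiencies and look for deletion outside the intended tissue. Neither early nor late lines are reliably better, and reports conflict, so verify each with your allele.

Reporting: Name the genotype and stages in which no defect was seen, and add that incomplete deletion could hide a requirement. Use "dispensable" only after confirming timely, near-complete loss, preferably with two drivers agreeing, and only for the traits and stages examined.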